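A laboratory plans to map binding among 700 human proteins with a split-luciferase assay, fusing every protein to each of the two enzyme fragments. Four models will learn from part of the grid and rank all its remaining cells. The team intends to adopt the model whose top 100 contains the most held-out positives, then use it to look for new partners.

Question 1. What should be counted before a winner is declared?

Count the self-pairs in each top 100, since the grid pairs every protein with itself. In a human two-hybrid map, a leading predictor can propose almost nothing else, probably scoring well because self-pairs there are positive about forty times as often as other pairs. That is a reason to check this assay too. With N proteins, S self-interactions and E other interactions, compare S/N with E/[N(N−1)/2].

Question 2. Would a high confirmation rate settle the choice?

It would not. A confirmed self-pair supports self-association but supplies no new partner, so a list can retest well and still miss the goal. Report confirmation separately for the two kinds of pair.

Question 3. What should the team do if self-pairs are common?

Evaluate them separately. Remove self-pairs and training pairs from the candidates, drop self-interactions from the held-out positives, and recompute precision on a fresh top 100. The yield could be low or high, but the team should start its partner assays with the model that leads this comparison.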